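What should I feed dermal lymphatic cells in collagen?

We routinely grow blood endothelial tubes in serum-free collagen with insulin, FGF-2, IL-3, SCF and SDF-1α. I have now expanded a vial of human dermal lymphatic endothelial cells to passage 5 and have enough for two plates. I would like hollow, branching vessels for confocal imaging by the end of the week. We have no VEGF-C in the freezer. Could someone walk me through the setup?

Keep your five factors, but add forskolin, IBMX, SB239063 and tubacin at the very first feed. In your usual medium, these cells mostly make cords with few lumens, which seem to disassemble instead of maturing. Excess contractility and regression signaling are suspected, though unproven. With the drugs, you need neither VEGF-C nor phorbol ester.

1. Make up Medium 199 with Reduced Serum Supplement II, which supplies insulin. Add 50 ng/mL FGF-2 and 40 ng/mL each of IL-3, SCF and SDF-1α. Set some aside for factors-only control wells.
2. To the rest, add 10 µM forskolin and 100 µM IBMX, which raise cyclic AMP. Also add the p38 inhibitor SB239063 and the HDAC6 inhibitor tubacin, each at 10 µM.
3. Disperse single cells at 2 million/mL in 2.5 mg/mL collagen I. Passages 3–9 are suitable.
4. Allow 30 minutes for gelling, then feed straight away. Record time-lapse images from seeding, so you can tell tubes that never formed from tubes that collapsed.
5. Change the medium at 48 hours, retaining every factor and drug. Look for intracellular vacuoles, opening lumens and branching over 48–72 hours.
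6. Fix at 72 hours and stain for CD31. Verify lumens in confocal cross-sections, and quantify tube area at preset positions.

If you later study regression, add stimuli at the 48-hour change. A 24-hour exposure to 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together overcomes the drugs and serves as a positive control. Other responses may be masked, so follow up a negative result by withdrawing the drugs at 48 hours in both stimulated and unstimulated gels.

The recipe rests mainly on images and movies from one laboratory, so judge it against your own control wells. Stability past 72 hours and the need for each drug are unsettled. Leave them out singly before dropping any.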